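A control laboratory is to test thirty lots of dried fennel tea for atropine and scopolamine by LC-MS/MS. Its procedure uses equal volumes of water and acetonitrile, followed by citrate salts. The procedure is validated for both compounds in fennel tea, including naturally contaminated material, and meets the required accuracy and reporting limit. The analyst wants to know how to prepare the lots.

Follow the existing procedure, water included.

**1. When does wetting become a concern?**
It matters when developing a citrate QuEChERS method for dried herbal tea, where half-water extraction gives smaller tropane spike peaks than acetonitrile alone. New methods should therefore start dry.

**2. Which fact settles this case?**
This procedure is already shown to be accurate and sensitive enough for these analytes in this tea.

**3. Would larger peaks without water make its results wrong?**
No. Smaller peaks alone do not imply wrong concentrations. Run all thirty lots as usual.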